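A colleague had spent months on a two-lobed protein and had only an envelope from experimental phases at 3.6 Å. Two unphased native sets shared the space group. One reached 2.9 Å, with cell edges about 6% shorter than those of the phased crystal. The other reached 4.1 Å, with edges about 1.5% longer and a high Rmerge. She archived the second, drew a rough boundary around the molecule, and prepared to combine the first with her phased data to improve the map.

Sets like these commonly arise when crystals lose different amounts of water during handling. Tighter packing can improve diffraction while twisting one lobe against the other. Her crude mask and single operator cannot describe such a twist, so averaging with the 2.9 Å crystal risks smearing both lobes.

She should retrieve the 4.1 Å set and average with it first, because its molecule probably has nearly the same shape. Its Rmerge may merely reflect multiplicity, so she should inspect I/σ and Rpim, roughly Rmerge/√(multiplicity − 1).

After density modification, she can mask tentative helices, match the indexing and run DMMULTI with the partner's amplitudes and sigmas, letting the operator refine from near identity. She should look for new secondary structure without expecting side chains.

The 2.9 Å data come afterwards. Each lobe's averaged density becomes its own molecular-replacement probe, free to find its new orientation. Adjoining solutions, interpretable lobes and a falling Rfree would confirm the result. Experience with this sequence is limited, and comparing maps from both partners is a cheap check.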